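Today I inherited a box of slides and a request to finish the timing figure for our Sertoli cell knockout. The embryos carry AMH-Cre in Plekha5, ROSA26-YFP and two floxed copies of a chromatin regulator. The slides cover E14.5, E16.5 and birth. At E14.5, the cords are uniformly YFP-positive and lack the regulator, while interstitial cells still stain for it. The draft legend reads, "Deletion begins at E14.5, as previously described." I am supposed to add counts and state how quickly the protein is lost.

Slides like these arise when collections start at the published date. Excision leaves a permanent label, so cells that recombined days ago look much like cells that recombined yesterday. The first sample is positive, seems to confirm the literature, and the date gets repeated. All I can currently write is "by E14.5."

This line can label essentially every Sertoli cell by E12.5, with protein loss following about a day later. I therefore need younger embryos more than I need counts of these ones.

First, I will collect E11.5, E12.5 and E13.5, keeping E14.5 as confirmation. The E11.5 embryos need PCR sexing because they have no cords. If litters are short, I will stain E12.5 first and move earlier if it is fully labeled. I will also breed Cre-positive reporter controls with wild-type target alleles to see labeling without knockout effects.

Next, I will stain for YFP, the regulator and GATA4 or WT1. Those markers include other somatic cells, so I will use cord position wherever cords exist. AMH and SOX9 might fade in the mutant. I will leave out the PAX8-positive rete testis, where the driver is inactive, and use interstitial staining as my antibody control.

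Then I will calculate two fractions per embryo: YFP-positive Sertoli cells over all Sertoli cells, and protein-negative YFP-positive cells over all YFP-positive cells. Yellow cells that still contain protein would not mean failure, since existing RNA and protein outlast excision. PCR on sorted fetal YFP-positive cells will confirm deletion. Newborn tissue could mislead me if recombined cells have died.

Finally, I will give each transition its own interval, or write "by" if my earliest stage is already complete. The early timing rests on one colony and one target, and findings elsewhere are mixed. I must test whether our E11.5 gonads are really negative and measure the lag for our own protein.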